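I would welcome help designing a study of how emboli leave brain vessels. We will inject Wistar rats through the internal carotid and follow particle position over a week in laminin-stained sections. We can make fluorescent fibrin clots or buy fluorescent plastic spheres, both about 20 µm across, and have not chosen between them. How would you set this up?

Start by asking whether the thing you follow will last as long as the study. When a process keeps wearing away an early state, late samples give little sign that it existed. Yeast researchers meet this when silenced DNA, which initially shuts out an introduced polymerase, looks poorly protected after long exposure, possibly because the enzyme exploits occasional openings.

For you, the early state is a lodged embolus, and clearance is what wears it away. With fibrin, your later sections could be blank, and you might wrongly decide that emboli never cross the wall. Clots of 10–40 µm can be undetectable anywhere in rat brain sections after one day, even though they persist in mice. That comes from one preparation in a few rats, but I would plan around it.

Use a low dose of 15–25 µm polystyrene spheres for the week-long study, collecting on days one, three and seven. Expect roughly half to be leaving or outside vessels by the end, a figure that applies only to beads. If fibrin itself matters, run a separate pilot immediately after injection and at 1, 3, 6 and 24 hours, with spheres of another colour mixed in to prove delivery.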